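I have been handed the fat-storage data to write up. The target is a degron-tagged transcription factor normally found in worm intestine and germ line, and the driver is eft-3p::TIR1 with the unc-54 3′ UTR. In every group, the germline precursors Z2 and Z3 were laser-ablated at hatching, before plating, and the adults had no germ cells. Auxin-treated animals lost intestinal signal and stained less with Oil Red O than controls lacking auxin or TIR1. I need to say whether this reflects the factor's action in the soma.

I would normally hesitate, because this driver can also degrade a target in germ cells, making a germline effect look somatic. That would call for germline imaging and a comparison of germline-only with single-tissue drivers. But these worms had no germ cells during treatment, so the loss must be somatic. I will compare staining against the ablated controls as usual and report somatic action in germline-ablated animals. Labs get mixed results on the driver's germline activity, so anyone repeating this in intact worms should measure the germ cell signal first.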